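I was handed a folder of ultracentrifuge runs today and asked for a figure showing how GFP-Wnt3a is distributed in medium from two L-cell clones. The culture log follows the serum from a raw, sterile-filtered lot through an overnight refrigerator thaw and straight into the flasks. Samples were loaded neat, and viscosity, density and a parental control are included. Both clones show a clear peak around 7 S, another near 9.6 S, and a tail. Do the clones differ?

My first question is what happened to the serum. Had it been held at 56 °C, I would expect less afamin complex and mostly large assemblies, and I would want unheated and afamin-supplemented cultures for comparison. The log shows raw serum that was simply thawed cold. There is no heating effect to chase, so I can analyze these runs as they stand.

I'll fit c(s) for each and convert to water at 20 °C using the recorded viscosity and density. Anything near 4.2 S that also appears in the parental control is albumin-associated background, which I'll exclude. I'll label 7 S as the afamin complex, 9.6 S as the probable trimer, and the tail as larger assemblies. The tail gets no masses, since those peaks move on dilution.

Then I'll integrate identical windows for both clones, because heights would flatter the narrow peak. About a third at 7 S and about half in the heavier forms would be ordinary. I'll overlay the curves and judge any difference in area fractions against the scatter between repeat runs.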